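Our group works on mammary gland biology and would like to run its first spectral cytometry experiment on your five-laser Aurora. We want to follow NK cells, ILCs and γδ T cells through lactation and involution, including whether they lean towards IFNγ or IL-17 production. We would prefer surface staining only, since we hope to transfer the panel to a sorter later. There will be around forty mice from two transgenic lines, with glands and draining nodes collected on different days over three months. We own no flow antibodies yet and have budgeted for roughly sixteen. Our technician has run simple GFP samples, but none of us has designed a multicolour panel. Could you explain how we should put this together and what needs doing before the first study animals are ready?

I'd build one surface panel and validate it once against cytokine staining. First confirm both lines' backgrounds, especially before adding NK1.1. It is undetectable in BALB/c, and favours IFNγ-leaning γδ cells in B6 but IL-17-leaning ones in FVB, at least in lung and nodes.

Buy a fixable viability dye, Fc block and these sixteen antibodies:

- CD45, CD3 and TCRγδ identify γδ cells, while CD19 and F4/80 exclude B cells and macrophages.
- NKp46, CD49a, CD49b, CD127, ST2 and CD90 (matched to your allele) resolve NK cells and the main ILCs.
- CD27, CD45RB and CD44 separate IFNγ-leaning γδ cells (CD27+ CD45RB-high) from IL-17-leaning ones (CD27-negative CD44-high).
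- IFNγ and IL-17A are for validation.

Choose fluorochromes your sorter can detect, saving the brightest for TCRγδ, CD127 and ST2.

Allow six to eight weeks for training, titration and a pilot on spare lactating and involuting glands. Remove the node before digestion, and check epitope survival using digested versus undigested spleen. Prepare single-stain references and unstained tissue for each stage, since autofluorescence changes considerably.

In both lines, check your gates after four hours of PMA/ionomycin with brefeldin A. If they don't predict cytokines, keep intracellular staining for the study.

Finally, fix the protocol, mix genotypes and stages across days, and include an aliquot from one frozen splenocyte batch in every run to track drift.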